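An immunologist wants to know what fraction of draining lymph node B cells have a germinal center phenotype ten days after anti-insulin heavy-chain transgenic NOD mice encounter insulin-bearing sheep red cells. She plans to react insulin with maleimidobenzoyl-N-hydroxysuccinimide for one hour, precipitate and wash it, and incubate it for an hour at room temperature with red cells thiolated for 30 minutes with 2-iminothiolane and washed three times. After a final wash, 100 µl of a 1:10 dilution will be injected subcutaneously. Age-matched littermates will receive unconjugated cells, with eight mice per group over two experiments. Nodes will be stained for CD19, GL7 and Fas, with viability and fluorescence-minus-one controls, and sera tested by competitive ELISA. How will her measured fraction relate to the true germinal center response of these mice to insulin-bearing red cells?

Her measured fraction should be a good estimate of the true fraction of draining node B cells with a germinal center phenotype, within ordinary sampling and gating error.

Live CD19-positive cells bearing both GL7 and Fas are the standard population to count, fluorescence-minus-one controls support the gates, and day ten falls within the established response. Eight mice per group over two experiments will show the biological spread.

Could too little insulin attach to the cells? Maleimide coupling to freshly introduced thiols is fast, and the washes remove competing reagents, so there is no particular reason to expect failure. More importantly, sheep red cells are strongly immunogenic themselves and will drive most of the germinal centers. Modest variation in insulin loading could affect anti-insulin titers, but would barely move the total fraction she wants.

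That fraction includes B cells responding to both red cell antigens and insulin, so the unconjugated group may well give a similar value. She can report it as the overall germinal center response to insulin-bearing red cells.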